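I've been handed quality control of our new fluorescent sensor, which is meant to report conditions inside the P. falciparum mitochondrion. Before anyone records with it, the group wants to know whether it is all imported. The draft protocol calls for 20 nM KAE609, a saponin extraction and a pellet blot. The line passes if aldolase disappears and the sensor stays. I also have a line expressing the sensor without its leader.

That 20 nM bothers me, because unimported sensor could stay behind after aldolase escapes and pass as mitochondrial. Even 100 nM might fall short. I'll compare vehicle, 100 nM and 1 µM for 2 h and judge at 1 µM, which mitochondrial signal can withstand. I need synchronized 30–34 h trophozoites, ordinary sodium levels and saponin that frees aldolase only with drug. Should aldolase linger, I'll examine staging and detergent first. This dose isn't established for sensors, so my leaderless version must wash out entirely while a soluble matrix marker stays.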